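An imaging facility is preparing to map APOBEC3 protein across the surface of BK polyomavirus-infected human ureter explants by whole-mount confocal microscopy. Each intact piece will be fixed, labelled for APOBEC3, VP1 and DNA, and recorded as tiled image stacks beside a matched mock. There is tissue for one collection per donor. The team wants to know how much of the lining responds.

Fix the explants at about day 21. An image records only the protein present at fixation. In resting urothelium, viral proteins come first and can be widespread by day 14, whereas detectable APOBEC3 accompanies the later expulsion of damaged cells. The responding area therefore depends on how many extrusion sites have formed, and an early map will be almost blank despite bright VP1. Because the signal lies mostly in adjacent VP1-negative cells, measure around each site against mock. The date is only loosely established, so confirm apical extrusion in side views.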